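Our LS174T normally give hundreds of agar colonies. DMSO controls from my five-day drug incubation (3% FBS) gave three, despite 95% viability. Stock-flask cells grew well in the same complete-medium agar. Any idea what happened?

Most likely it's the five days in 3% FBS. That can leave LS174T alive but barely able to form agar colonies, and 10% FBS in the agar doesn't rescue them. Dye exclusion only shows that membranes are intact. Your stock cells largely clear the agar and the line itself.

Next I'd suspect harvesting. LS174T clump tightly, so hard trypsinization can damage them, while straining can remove most of them after you've counted. Dissociate gently, count after straining, and keep the agar at 37 to 40°C when mixing. DMSO is the other candidate, mainly above about 0.5%, so aim for 0.1% or less.

To separate these, grow cells for five days in 3% or 10% FBS, each with and without DMSO, and harvest alongside a stock flask. Plate equal numbers in agar, plus 500 cells per well on plastic. Failure only at 3% points to serum, and failure only with DMSO points to vehicle. If all four fail while stock grows, suspect crowding or spent medium.

For the repeat, use 10% FBS, refresh medium and drug every two days, and seed to finish below 80% confluence. If low serum is essential, run vehicle and drug at both 3% and 10%, comparing colonies per viable cell plated within each level. You could also shorten exposure or give every group 24 to 48 hours in complete medium before plating, but check that controls recover, since it's unclear how long the suppression lasts. Reversible drug effects may also fade.

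I wouldn't read extra colonies in this run's treated wells as newly gained anchorage independence. Against a suppressed control, the drug may just have preserved or restored an ability the cells already had.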